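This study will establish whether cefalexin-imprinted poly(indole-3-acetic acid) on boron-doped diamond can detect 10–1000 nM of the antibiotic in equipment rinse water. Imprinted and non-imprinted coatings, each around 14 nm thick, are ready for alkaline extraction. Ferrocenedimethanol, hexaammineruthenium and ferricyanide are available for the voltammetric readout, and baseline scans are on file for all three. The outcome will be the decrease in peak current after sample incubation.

The primary probe will be 10 mM ferricyanide at pH 7.4, because binding is visible only while the emptied coating restricts the probe. All three may be blocked initially, but after extraction the other two are likely to give large peaks that barely respond to cefalexin.

We will require the post-extraction peak, I₀, to recover substantially while remaining clearly below the bare peak. From the post-incubation peak, I, we will compute S = (I₀ − I)/I₀. As the supporting evidence is limited, we will confirm the choice by S and its excess over non-imprinted coatings.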